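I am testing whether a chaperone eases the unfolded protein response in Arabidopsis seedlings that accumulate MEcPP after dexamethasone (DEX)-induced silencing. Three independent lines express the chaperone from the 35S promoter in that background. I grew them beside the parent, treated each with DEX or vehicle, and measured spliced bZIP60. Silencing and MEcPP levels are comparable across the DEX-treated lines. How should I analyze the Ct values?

Use the usual comparison with the parent. When a transgene is switched on with estradiol, the parent must also receive both inducers, because estradiol can itself dampen this marker. Your 35S lines express the chaperone constitutively and receive no estradiol, so your groups are sufficient.

Calculate Ct(reference) − Ct(spliced bZIP60) per replicate and test genotype × DEX in a two-way ANOVA. Report each line's DEX response minus the parent's, with a confidence interval. Consistently weaker induction across the independent lines would support a chaperone effect.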